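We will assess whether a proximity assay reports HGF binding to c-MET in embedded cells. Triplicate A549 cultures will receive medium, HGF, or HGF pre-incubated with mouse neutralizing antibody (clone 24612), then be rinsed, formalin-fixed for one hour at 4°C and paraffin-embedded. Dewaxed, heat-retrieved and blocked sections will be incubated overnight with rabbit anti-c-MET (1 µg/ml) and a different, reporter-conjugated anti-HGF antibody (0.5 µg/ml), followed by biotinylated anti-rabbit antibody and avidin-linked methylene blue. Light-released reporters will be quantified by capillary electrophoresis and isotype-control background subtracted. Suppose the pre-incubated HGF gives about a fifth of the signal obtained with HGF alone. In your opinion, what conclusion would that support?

The neutralizing antibody is the one reagent that distinguishes the two HGF conditions, so its side effects matter most. Besides blocking receptor binding, it could cover the epitope needed by the reporter antibody. To explain an 80% fall that way, however, HGF would have to occupy c-MET almost normally while carrying an antibody that neutralizes it, and that antibody would have to keep hiding most of the HGF after processing. Rinsing removes soluble HGF–antibody complexes before fixation. Any retained antibody then passes through alcohols, solvent, hot wax and heat retrieval, which should largely destroy its binding activity. Formalin could tether some over the epitope, but an hour at 4°C gives only light crosslinking, and detection uses a different antibody. Masking is therefore unlikely to account for much of the fall.

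Residual mouse IgG might also attract the anti-rabbit secondary, while avidin can bind endogenous biotin exposed by retrieval. The first would tend to raise the signal in the neutralized sample. The second supplies photosensitizer similarly across conditions and should be largely represented in the isotype background. Neither would create the observed decrease.

The rinse, light fixation and solvents could themselves remove some bound HGF. These steps are shared by all samples, however, and the HGF-only signal shows that enough survives to measure. Such losses would reduce sensitivity without selectively removing four-fifths of the signal from one group.

The result would support the conclusion that the assay reports HGF associated with c-MET in embedded cells, and that pre-incubation prevents most of that association. The medium-only sections set the baseline for the remaining fifth: a similar value indicates essentially complete blockade of the added HGF, whereas a lower value suggests some residual binding. The readout remains a relative measure of proximity, so it does not establish exact receptor occupancy or receptor activation.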